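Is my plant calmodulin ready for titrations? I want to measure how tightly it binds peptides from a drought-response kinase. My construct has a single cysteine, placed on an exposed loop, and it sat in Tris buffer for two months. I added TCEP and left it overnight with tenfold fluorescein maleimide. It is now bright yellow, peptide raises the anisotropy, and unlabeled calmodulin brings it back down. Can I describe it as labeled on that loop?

Best answer: Not yet, because protein labeled on lysines can behave exactly like that. Your cysteine may have formed a disulfide dimer that TCEP failed to open, leaving the maleimide all night to attack amines.

Take unlabeled stock and compare TCEP with 10 mM DTT, for 30 minutes, on a nonreducing gel. Use whichever eliminates the double-mass band, desalt well, and label straight away with fivefold dye for just two hours. Then have tryptic peptides analyzed by tandem mass spectrometry. Claim the loop position only if the cysteine alone is modified.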